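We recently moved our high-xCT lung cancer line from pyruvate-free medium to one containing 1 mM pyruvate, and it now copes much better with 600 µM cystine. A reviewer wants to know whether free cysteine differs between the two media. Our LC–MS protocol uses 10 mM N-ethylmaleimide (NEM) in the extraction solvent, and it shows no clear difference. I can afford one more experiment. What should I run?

Most people would first turn down the NEM, hoping for a gentler snapshot. Unfortunately, even 0.5 mM strips cysteine from its reversible pyruvate adduct, 2MTDC, so the result still combines bound and unbound pools.

Spend your experiment on extracts that never see NEM, and read out 1DC and 3GC. These lasting cysteine–triose phosphate products reflect what was free before harvest.

Rinse cells from each medium twice in cold saline, collect in 80% methanol, and clear at 17,000 × g for five minutes at 4°C. Dry the supernatant and resuspend in proportion to cell volume. Keep one portion for 2MTDC, and spike the rest with labelled conjugates. On alkaline ZIC-pHILIC, expect 1DC just before 3GC, and verify both by fragmentation. Express each standard-corrected area relative to pyruvate-free medium.

Include triose phosphate and spent-medium measurements to exclude altered precursor supply or export, plus parallel NEM wells for total available cysteine. Less conjugate and more 2MTDC, with that total maintained, supports sequestration. Tell the reviewer that this is a relative, cumulative surrogate, not yet checked against direct free cysteine measurements.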